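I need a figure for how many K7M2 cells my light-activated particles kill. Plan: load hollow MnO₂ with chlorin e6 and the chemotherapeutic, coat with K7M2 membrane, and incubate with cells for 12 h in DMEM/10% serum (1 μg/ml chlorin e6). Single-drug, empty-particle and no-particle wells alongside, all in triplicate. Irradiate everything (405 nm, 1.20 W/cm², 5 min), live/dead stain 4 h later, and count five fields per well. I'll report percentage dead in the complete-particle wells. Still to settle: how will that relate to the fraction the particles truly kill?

Percentage dead measures particle killing only if cells would otherwise survive the procedure. Here, 1.20 W/cm² for 300 seconds delivers 360 J/cm². Such settings are typical of photothermal work near 808 nm, where cells and medium absorb little, while chlorin e6 is usually activated near 660 nm at much lower doses. At 405 nm, that transparency no longer holds. Cellular flavins and porphyrins absorb and generate reactive oxygen species, and riboflavin in DMEM produces peroxide if the medium is present during exposure. Heating may add to the injury.

A few percent of background death would hardly matter, but violet light can damage mammalian cells at roughly tens to hundreds of J/cm². Substantial killing without particles is therefore likely, although its extent in K7M2 needs measuring. The irradiated no-particle wells will reveal it, but the reported percentage does not correct for it. Simple subtraction is also unreliable, because light injury may sensitize cells to the drug, while MnO₂ absorbs light and consumes peroxide.

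An opposing error arises if dead cells detach and are washed away before counting. This could matter with vigorous washing, but staining without washes and comparing live cells per field largely avoids it. It cannot be relied upon to cancel the light toxicity.

The planned figure will most likely overstate the fraction killed by the particles at four hours, possibly greatly, because it includes cells the laser would have killed anyway. First run a light-dose series on particle-free cells and choose an exposure that leaves viability near that of unirradiated cells. Roughly 1 to 10 J/cm² at tens of mW/cm² is a reasonable starting range, preferably at 660 nm. Include dark counterparts for every group, then report killing as one minus the ratio of live cells in complete-particle wells to live cells in equally irradiated no-particle wells.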